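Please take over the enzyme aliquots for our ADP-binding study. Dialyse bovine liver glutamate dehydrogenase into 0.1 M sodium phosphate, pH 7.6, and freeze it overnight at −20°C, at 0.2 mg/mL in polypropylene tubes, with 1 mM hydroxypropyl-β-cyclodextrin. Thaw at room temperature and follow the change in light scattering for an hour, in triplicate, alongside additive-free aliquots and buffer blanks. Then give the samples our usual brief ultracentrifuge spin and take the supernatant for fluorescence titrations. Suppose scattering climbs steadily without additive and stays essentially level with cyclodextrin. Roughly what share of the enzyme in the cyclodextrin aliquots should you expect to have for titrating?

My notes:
I have 0.2 mg/mL to start with, about 3.6 μM in subunits, and it is tempting to assume that a level trace means I keep nearly all of it. A brief spin should leave most native hexamer in solution, so that loss seems small. Polypropylene will take a little, but hardly a large share at this concentration. Any scattering from the cyclodextrin itself should be slight and constant.

The freezing bothers me more. Disodium phosphate crystallizes as ice forms, and the remaining liquid can fall from pH 7.6 to around 4. At −20°C my enzyme could spend the night concentrated in that acid, which favours dissociation and unfolding. The cyclodextrin may shield it from ice surfaces, but 1 mM is only about 0.14% by weight. I doubt that is enough to stop a hundredfold molar excess of phosphate from crystallizing.

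So what would the flat hour mean? I only start watching after the thaw, and I am recording change. Intact enzyme would give a level line, but so would enzyme that had already aggregated into particles that then stopped growing. Cyclodextrin could plausibly produce the second outcome by covering sticky surfaces on damaged protein. The climbing control tells me that freezing does harm and that its particles keep growing, without telling me how much native enzyme either tube holds. Triplicates would agree in both cases, and the ultracentrifuge would pellet stable aggregates along with growing ones.

I'll budget on having roughly a third of the enzyme, and treat losing most of it as a real risk. That fraction is a loose guess, and recovery could be much better, but I am quite sure the trace cannot promise it. Before setting up titrations, I'll take one cyclodextrin aliquot through the thaw and spin and compare its supernatant protein concentration with that of unfrozen dialysate spun alongside. That ratio will set how many titrations I can run.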